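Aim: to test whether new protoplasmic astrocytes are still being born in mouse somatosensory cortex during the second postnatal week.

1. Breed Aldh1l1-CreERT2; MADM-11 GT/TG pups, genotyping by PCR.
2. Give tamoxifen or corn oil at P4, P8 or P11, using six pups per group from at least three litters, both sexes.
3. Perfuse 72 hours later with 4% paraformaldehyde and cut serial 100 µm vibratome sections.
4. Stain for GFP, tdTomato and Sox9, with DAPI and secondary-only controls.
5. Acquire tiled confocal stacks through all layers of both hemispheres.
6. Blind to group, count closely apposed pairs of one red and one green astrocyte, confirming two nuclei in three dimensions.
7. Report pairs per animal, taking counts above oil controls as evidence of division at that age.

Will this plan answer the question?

For an astrocyte to yield one red and one green daughter, Cre must exchange chromatids after DNA replication, and the cell must then divide with the appropriate segregation. Recombination in a resting cell produces a yellow cell instead. Tamoxifen can therefore activate Cre throughout the postmitotic population without creating the scored signal, and confirming two nuclei guards against mistaking overlapping processes for daughters.

Timing is the next concern, because tamoxifen and its metabolites linger in pups for days. Perfusion closes the window, however, so induced divisions must fall between P8 and P11 or between P11 and P14 in the older groups. Both lie within the second week. Earlier pairs arising from leaky Cre would also appear in the age-matched oil controls.

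Each daughter also needs time to accumulate reporter. Cells dividing just before perfusion may be missed, but 72 hours with antibody amplification should reveal earlier divisions. Some sisters will drift apart or be separated by sectioning, and tamoxifen may somewhat depress proliferation. These effects lower counts without creating false births. Chance apposition of unrelated red and green cells is unlikely with such sparse labeling, and each would still have arisen through division.

Aldh1l1 is also expressed in subventricular progenitors, but their daughters would be unlikely to migrate into cortex, acquire astrocyte form and remain apposed within three days. Sox9, bushy morphology and position in gray matter together support protoplasmic identity. The greater limitation is that interchromosomal recombination is rare. Serial imaging of both hemispheres helps, and the P4 group shows whether the method detects division when it should be plentiful.

I would go ahead as planned, and I am fairly confident that an excess of pairs after P8 or P11 dosing would demonstrate astrocyte birth during the second week. The remaining risk is undercounting, so an absence of pairs would mean that division was below detection, and the counts should not be read as absolute birth rates.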